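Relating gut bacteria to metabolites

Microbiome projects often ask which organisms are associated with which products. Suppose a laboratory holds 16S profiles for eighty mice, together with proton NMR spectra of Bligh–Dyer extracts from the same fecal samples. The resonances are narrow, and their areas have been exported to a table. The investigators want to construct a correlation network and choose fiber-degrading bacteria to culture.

The network depends on what those areas contain. Narrow resonances can sit on broad, sample-dependent background at 1–5 ppm. Because this adds area to many windows together, unrelated metabolites appear correlated, and any bacterium that tracks the background becomes a false hub. Normalization only rescales the error.

Return to the spectra and overlay them at equal scale. If the baselines separate, record reference spectra from representative aliquots passed through 3 kDa filters (ten preliminary rinses, then 14,000 × g, 30 minutes, 4 °C).

Correct each original spectrum by subtracting, at every point, the minimum found within W Hz on either side. Remove the remaining offset by subtracting the mean of the empty first sixteenth. Begin with W = 175 Hz, vary it, and adopt the single value that best reproduces the reference baselines without shrinking real peaks. Omit the area around water and rebuild the table.

Pursue associations that withstand modest changes in W and agree with the filtered samples. Consistent baselines do not prove accuracy, so check decisive metabolites by standard addition before culturing.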